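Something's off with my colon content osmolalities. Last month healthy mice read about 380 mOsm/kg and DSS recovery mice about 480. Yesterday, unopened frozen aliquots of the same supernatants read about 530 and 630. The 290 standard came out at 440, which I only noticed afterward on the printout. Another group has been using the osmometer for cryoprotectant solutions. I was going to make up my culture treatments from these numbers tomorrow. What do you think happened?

Your osmometer is almost certainly reading 150 mOsm/kg too high. The standard and both samples rose by exactly that amount, so your aliquots are probably fine and last month's values stand.

Cryoprotectant carryover is the likeliest reason, with a bad or altered calibration next. Clean the probe and chamber according to the manual, or the thermocouple if it is a vapor pressure model, then run several water blanks and a freshly opened 290 standard. Readings that fall with cleaning point to residue, while a steady offset points to calibration. Recalibrate only once it is clean, using standards that bracket your samples, and reread one aliquot per group when the 290 is within a few units. If it will not settle, borrow another instrument and arrange a service.

For tomorrow, work from 380 and 480, provided last month's standard read correctly. Your cells are adapted to their medium, so model the difference by adding 100 mM sorbitol, with plain medium as the control. If you are reading out YAP, going higher could reverse the result, since about 100 mM can lower its phosphorylation while 200 mM or more tends to raise it. This may not hold in your cells, so compare 0, 50, 100, 200 and 400 mM at 20 minutes. Check the finished media on the verified instrument, and tell the other group, since their readings may be off too.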